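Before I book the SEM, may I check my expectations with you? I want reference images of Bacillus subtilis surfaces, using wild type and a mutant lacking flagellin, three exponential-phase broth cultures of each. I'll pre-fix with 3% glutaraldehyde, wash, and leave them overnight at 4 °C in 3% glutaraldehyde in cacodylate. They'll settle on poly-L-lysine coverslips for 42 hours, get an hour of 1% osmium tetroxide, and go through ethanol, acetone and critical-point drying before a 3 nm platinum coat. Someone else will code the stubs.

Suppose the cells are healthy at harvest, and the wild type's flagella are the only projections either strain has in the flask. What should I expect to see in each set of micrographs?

Let's imagine we get the wrong picture: tubes or strands on both strains, consistent across cultures and scored blind. The mutant would tell us they aren't flagella, but it couldn't tell us whether they existed in the flask, because both strains share the preparation. So we work backwards and ask which step could make them.

The 42 hours on poly-L-lysine look suspicious first. Live Bacillus left starving on a cationic surface could lyse and extrude membrane tubes. But our cells arrive after a night in 3% glutaraldehyde, with their proteins cross-linked and their autolysins and metabolism stopped. They can no longer mount that response.

Could the fixative itself make tubes? Glutaraldehyde fixes lipids poorly and can cause blebbing, so we can't exclude the odd one. To change our reference images, though, membrane would have to escape through a thick wall in a substantial fraction of cells. We start with healthy cells and fix them before washing, and cross-linking gets going within seconds to minutes, leaving little time for the wall to fail. Osmium then stabilises the lipids before the solvents. We should expect rare oddities at most.

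Finally, washing can break flagella, and drying can bundle them. That will reduce the number we see attached, but gentle handling and critical-point drying should leave plenty.

So we can book the SEM. In the wild type, we expect intact rods, singly and in chains, with long, wavy filaments roughly 20 to 30 nm across after coating, often lying on the coverslip or tangled between cells. Some cells, especially those in chains, will lack them, since only part of an exponential population expresses flagellin. In the mutant, we expect similar rods with fairly smooth surfaces and essentially no long projections. Its short hooks may remain, but will be hard to make out.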